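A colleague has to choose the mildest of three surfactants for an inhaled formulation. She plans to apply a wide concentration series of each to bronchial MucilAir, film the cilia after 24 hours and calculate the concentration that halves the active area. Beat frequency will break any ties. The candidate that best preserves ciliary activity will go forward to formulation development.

Add a viability measurement to every filmed insert before ranking anything. At some surfactant doses, these cultures keep a large active area or a high frequency even though most of the tissue is dead. As written, the plan could award first place to a lethal candidate, and the tiebreaker offers no protection.

She should collect medium for lactate dehydrogenase release before filming. Afterward she should wash, measure resistance, run resazurin and fix for histology, then read these assays together, with viability expressed relative to vehicle.

Next she should plot each video readout against viability and view the recordings in which poorly surviving tissue still passes the area threshold. Readings produced by debris, drift or floating cells should be excluded. Attached, beating cilia should be reported as survivors in damaged tissue, which earns a candidate no credit for mildness. Low areas in viable inserts belong in the curves because they show impaired cilia.

With those changes the plan can proceed, and she should advance the surfactant that preserves both survival and beating at its intended concentration.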